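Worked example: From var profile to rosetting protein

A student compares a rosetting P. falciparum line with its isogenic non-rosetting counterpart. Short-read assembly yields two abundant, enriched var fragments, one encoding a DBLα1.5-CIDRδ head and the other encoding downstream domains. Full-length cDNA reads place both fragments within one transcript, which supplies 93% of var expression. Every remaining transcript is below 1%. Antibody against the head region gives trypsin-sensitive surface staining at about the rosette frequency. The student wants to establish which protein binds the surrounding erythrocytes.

A candidate chosen by expression and staining can be wrong when a line has several abundant, enriched var transcripts. Cells may then display a passenger beside the adhesin, and every candidate needs parallel functional testing. Here, the full-length reads show that both fragments belong to one transcript, and all others are scarce. The student has the usual single dominant variant and should simply confirm its function.

1. Annotate the head structure. DBLα1.5 followed by CIDRδ favors rosetting, although domain type alone does not prove it.

2. Produce the variant's NTS-DBLα, which is the usual erythrocyte-binding region. Make the adjacent CIDR separately as a binding comparator and second immunogen. The downstream domains can wait.

3. Incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice, and measure binding by flow cytometry. Include known rosetting and non-rosetting NTS-DBLα proteins to show that the assay distinguishes them.

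4. Raise IgG against the NTS-DBLα and add it to rosetting cultures at 0.1–100 µg/ml for an hour at 37°C. Compare rosette frequency with that in cultures given IgG against an irrelevant variant. An effective antibody should remove most rosettes toward the upper end of this range.

5. Stain both parasite lines with the antibodies. Expect the stained fraction in each to follow its rosette frequency roughly.

6. Assign the variant as the adhesin when surface staining, erythrocyte binding and rosette disruption agree.

If the domain binds but its antibody fails to disrupt rosettes, do not discard the variant, because antibodies to a true binding domain occasionally fail to block. If nothing binds, check protein folding and extend testing to the other domains. Rosettes that survive trypsin at 5 µg/ml for five minutes suggest a different adhesin family. Otherwise, confirmation of this one variant completes the job, and no constructs from the scarce transcripts are needed.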